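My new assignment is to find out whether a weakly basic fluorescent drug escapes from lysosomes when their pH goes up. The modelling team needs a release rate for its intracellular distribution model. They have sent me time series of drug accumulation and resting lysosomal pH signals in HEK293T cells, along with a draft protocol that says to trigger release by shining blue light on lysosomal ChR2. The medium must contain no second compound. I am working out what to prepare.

The obvious move is to follow the draft and trust a proton channel to drain acid. However, ChR2 only raises lysosomal pH when V-ATPase is shut down. In these cells it would deepen the acidity, possibly trapping more drug.

My trigger will therefore be lysosomal NpHR3.0, the chloride pump, under 594 nm illumination. I will monitor lysosomal pHluorin with gentle 488 nm excitation, after ruling out bleed-through from the drug. Only when it brightens over a few minutes, and lit controls lacking the opsin do not, will I fit a release rate.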